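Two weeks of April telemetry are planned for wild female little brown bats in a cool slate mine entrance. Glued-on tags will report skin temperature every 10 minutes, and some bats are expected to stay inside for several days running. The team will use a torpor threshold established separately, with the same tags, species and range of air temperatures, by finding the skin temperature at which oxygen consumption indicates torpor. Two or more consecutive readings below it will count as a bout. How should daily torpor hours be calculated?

Begin with what the tag supplies, a series of temperatures T(1), T(2) and so on. A bat entering torpor lowers her metabolism and cools, so scoring amounts to comparing each reading with a cutoff C.

Trouble arises when C is itself calculated from that series, for instance from its most common value or the reading before evening departure. Among wild female little brown bats at a cool site, some stay cold for days or until they leave. Their readings pull C down, and cold hours then pass as normal.

Here, however, C comes from a separate calibration against oxygen consumption. No field reading enters its calculation. A bat could remain cold all week and C would be unchanged, so every additional cold reading in a bout adds to her total as it should.

The duration follows directly. Mark all runs of at least two readings below C, and let n be the number of marked readings in a day. Each represents 10 minutes, so daily torpor is n/6 hours. Apply the calibrated threshold as planned.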